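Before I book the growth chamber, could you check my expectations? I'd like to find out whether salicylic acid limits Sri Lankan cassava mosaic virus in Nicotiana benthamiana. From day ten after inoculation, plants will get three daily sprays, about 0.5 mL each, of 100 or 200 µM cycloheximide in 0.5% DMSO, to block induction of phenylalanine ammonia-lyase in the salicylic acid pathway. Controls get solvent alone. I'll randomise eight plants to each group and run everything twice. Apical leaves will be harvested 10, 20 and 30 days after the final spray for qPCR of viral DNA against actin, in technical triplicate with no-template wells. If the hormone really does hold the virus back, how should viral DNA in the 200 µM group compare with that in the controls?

Let's start with the intended chain: we block induction of phenylalanine ammonia-lyase, salicylic acid falls, and the virus accumulates. Cycloheximide blocks that induction by stopping cytosolic ribosomes generally. Its classic use is in tissue slices or cultured cells over a few hours, to ask whether a response needs new protein. That relies on the tissue not needing to stay healthy for long, and on the readout not otherwise depending on translation.

Here we have neither property. This geminivirus needs plant ribosomes to make its Rep protein, its movement proteins and the host replication machinery it recruits. We also need the apex to keep growing for a month. Is the dose small enough to escape this? At 200 µM we are spraying about 56 µg/mL, within the range used to shut down plant translation. Uptake may be patchy, but wherever enough enters to block the enzyme's induction, it also blocks viral protein synthesis. Three sprays are likely to cause stunting, yellowing or necrosis, and normalising to actin cannot correct for that.

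Now we add the timing. By day ten the virus is probably already systemic, and existing enzyme and hormone are not directly inhibited. Our harvests come 10 to 30 days after spraying, increasingly from leaves that were never sprayed, so we would largely be measuring recovery from injury.

We therefore cannot expect the predicted rise, even if salicylic acid does restrict the virus. The likelier result is viral DNA below or similar to controls at the first harvest, perhaps catching up as plants recover, and no direction of change could be assigned to the hormone. Before booking, we should switch to NahG plants versus wild type, or use the more selective enzyme inhibitor 2-aminoindan-2-phosphonic acid with a salicylic acid rescue, and confirm that the hormone actually falls.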